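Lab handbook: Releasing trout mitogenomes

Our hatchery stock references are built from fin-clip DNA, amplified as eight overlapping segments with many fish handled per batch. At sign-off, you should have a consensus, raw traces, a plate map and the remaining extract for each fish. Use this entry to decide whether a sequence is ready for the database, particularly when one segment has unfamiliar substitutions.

1. List differences from the reference and assign the best-fitting lineage. Note absent markers as well as extra variants, because foreign DNA can produce both.

2. Search known lineages and our other fish for a match to the discrepancies. Mitochondrial DNA does not recombine, so a switch at segment boundaries points to mixed-up samples.

3. Weight the conflicts, because fast-changing sites are weaker evidence. Coding transversions and indels count 3, ordinary coding transitions 2, coding hotspots and ordinary control-region changes 1, control-region hotspots 0.5, and unstable control-region repeat lengths 0. Omit private variants, sum against each lineage and keep the smaller total. Investigate from 3, and strongly suspect a mosaic from 6. These cutoffs come from human work, so check them against verified trout genomes. Low totals can miss exchanges involving short segments, close relatives or poorly known lineages.

4. **Return to the fin-clip extract and retest both sides.** Sequence the whole unusual segment with its overlaps, plus distinguishing sites in at least one freshly amplified majority segment. The unusual segment is usually the stray, but it may be the only one from this fish, so repeating it alone cannot validate the rest. Never reuse old products, which preserve swaps. If DNA allows, check all eight, since several may have moved.

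5. Assign each new read independently, so the old consensus cannot bias you. If the unusual segment now matches the confirmed majority, replace all of it. If it holds and the majority changes, redo the genome. Accept private variants when both sides reproduce and fit one lineage. If two lineages remain, investigate contamination or nuclear copies.

6. Verify expected markers and raw-read agreement in overlaps, since editing single bases can hide a larger exchange. Look for the donor, including near-identical genomes in the batch, because it may have received this fish's segments in return.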